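Density selection is meant to give a horse breeder sperm with intact DNA. You spin semen onto 40% iodixanol and collect what floats. Unfortunately, dead and damaged sperm are also light enough to float there, so you recover a handsome band with nearly as much DNA damage as before.

Drug formulators have a comparable problem. They use capillary electrophoresis to separate loose cargo from lipid nanoparticles. Under conditions that work for mRNA, loose plasmid DNA travels with the particles, and the missing peak suggests perfect packaging. Both methods ask one physical question, to which two populations give the same answer.

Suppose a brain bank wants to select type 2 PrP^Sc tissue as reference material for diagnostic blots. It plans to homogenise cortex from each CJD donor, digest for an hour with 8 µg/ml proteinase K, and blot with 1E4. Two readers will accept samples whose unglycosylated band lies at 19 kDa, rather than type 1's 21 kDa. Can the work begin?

Notice that admission again depends on one physical question. Type 2 corresponds to our healthy sperm or packaged DNA, so what else gives its answer? With this antibody at 5–10 µg/ml, type 1 can, and so can protease-sensitive abnormal PrP. Yes, underdigestion can give you a smaller apparent fragment. That is something you have to know about 1E4, which probably favours a short piece that more protease would eliminate. The bank could end up with type 1 as its type 2 standard.

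Our first two problems yield to better separation, but no gel will fix this one. Before accepting anything, the bank should digest at 0, 5, 10, 25, 50 and 100 µg/ml beside established type 1, type 2 and non-CJD controls. It should judge only above 25, normally at 50 or more, where those controls read properly, and accept only tissue whose 19 kDa band persists there and also appears with 3F4.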